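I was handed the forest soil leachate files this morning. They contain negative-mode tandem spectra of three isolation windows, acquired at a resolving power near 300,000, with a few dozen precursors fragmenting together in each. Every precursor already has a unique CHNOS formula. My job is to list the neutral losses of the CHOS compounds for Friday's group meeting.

A quick list would credit sulfur compounds with signal that may belong to phosphorus, chlorine or fluorine ions. Near m/z 300, compositions within about 1 mDa merge here, and keeping only formula-compatible losses would erase the clues.

So I'll recalibrate, subtract each measured product mass from each precursor mass in its window, and search a loss library including those elements at ±0.2 mDa. Wherever supposedly impossible losses repeatedly beat decoys, I'll flag the precursor and redo its assignment with more elements. That won't prove a mixture, so I'll also check isotopologues.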